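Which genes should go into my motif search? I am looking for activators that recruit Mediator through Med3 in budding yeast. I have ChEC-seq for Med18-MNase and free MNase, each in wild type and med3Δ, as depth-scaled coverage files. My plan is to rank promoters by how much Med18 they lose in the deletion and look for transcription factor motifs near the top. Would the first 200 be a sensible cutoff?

Settle the ranking before the cutoff. If you rank by fusion over free MNase, your top promoters may just be those where the control cuts more in med3Δ. The deletion can change free-enzyme expression and chromatin access, and depth scaling does not reliably remove either effect. You could get convincing motifs from promoters that never lost Mediator.

Look at both control tracks together and check the MNase proteins on a western. If the genotypes differ, score each gene within its own library as E = log2(signal in the 500 bp upstream of the transcription start / signal in the 500 bp centered on the transcription end). Gene ends receive the same enzyme exposure and are normally open and free of Mediator, though that must hold in your mutant too. Discard poorly covered ends and rank by mutant E minus wild-type E.

Run free MNase through this independently as a negative control, and distrust any motif whose genes shift just as much there.

Evidence for this score is thin and covers only gene sets, so treat a top-200 list as exploratory. Testing predefined activator target sets is safer, followed by ChIP on your best candidates.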